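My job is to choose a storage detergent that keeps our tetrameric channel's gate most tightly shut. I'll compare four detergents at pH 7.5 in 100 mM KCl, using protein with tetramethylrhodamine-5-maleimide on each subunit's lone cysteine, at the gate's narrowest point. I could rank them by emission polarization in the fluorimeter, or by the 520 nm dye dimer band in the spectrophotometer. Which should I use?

One option needs the reporters to touch in a set geometry, and I'm selecting for the structure least likely to let them move. Being neighbours doesn't guarantee a fit. With short connections, a firm framework can hold two molecules askew, while a sloppy one lets them settle together.

This dye has next to no spacer, which is probably why its stacking increases on opening at one tightly packed channel gate. I don't know that loosening our gate with detergent has the same effect. If it does, though, picking the strongest dimer band would mean storing all our protein in the detergent that holds the gate worst.

I'll use polarization, expressed as anisotropy, because stacking depends on freedom to align as well as closeness. Energy hopping between identical dyes lowers anisotropy without requiring contact. Each detergent needs its own pair of samples, at 0.05–0.1 and 0.4–0.6 dye per subunit, drawn from the same two labelled stocks, since micelles may alter tumbling. Provided that sparse anisotropies are similar and mean lifetimes stay constant, I'll choose the detergent giving the greatest extra depolarization at heavy labelling. The dimer band will serve only as a fingerprint to compare with known closed and open samples.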